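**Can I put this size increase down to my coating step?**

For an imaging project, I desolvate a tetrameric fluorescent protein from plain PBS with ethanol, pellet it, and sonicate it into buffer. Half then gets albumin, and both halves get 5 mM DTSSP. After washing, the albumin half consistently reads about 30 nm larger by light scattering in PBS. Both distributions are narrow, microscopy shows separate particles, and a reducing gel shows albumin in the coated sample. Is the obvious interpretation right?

Yes. DTSSP dose can change core size when the reagent is present during ethanol desolvation, where more of it can yield bigger particles. Your cores formed in plain PBS and ethanol, and both halves came from that one preparation before receiving equal doses in buffer. That effect therefore cannot explain your difference.

An increase of a few tens of nanometers is reasonable for a protein coating, and your gel and images support that reading. Report it as the change in hydrodynamic diameter on coating, with its spread across independent batches.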